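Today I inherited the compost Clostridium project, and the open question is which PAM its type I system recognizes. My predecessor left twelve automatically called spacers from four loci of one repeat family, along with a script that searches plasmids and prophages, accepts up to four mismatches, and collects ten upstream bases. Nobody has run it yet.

What does this script assume? It treats every query base as captured foreign DNA, yet calls from such tiny arrays may include some repeat. Eight such bases would cost me roughly six mismatches. Relaxing the cutoff and collecting twenty upstream bases would not rescue the motif, since extra 5′ sequence puts the PAM within the supposed match.

My first task is to read the twelve against each other, all facing the same way. If nearly all begin or finish with the same several bases, I will reassign those to the repeat, stopping where the spacers diverge. Then the script can run.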